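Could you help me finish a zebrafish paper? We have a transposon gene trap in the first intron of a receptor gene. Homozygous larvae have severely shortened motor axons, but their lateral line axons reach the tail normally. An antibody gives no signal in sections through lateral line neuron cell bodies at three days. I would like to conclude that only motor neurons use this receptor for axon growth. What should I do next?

Make a germline deletion that disrupts the coding sequence early, and confirm protein loss by western blot with a validated antibody. Splicing around your trap could leave enough receptor for lateral line axons even while motor axons fail. Compare both axon types in deletion, trap and wild-type larvae at matched age and background, and assay correctly spliced transcript, since leakage is unproven. Recheck expression across development with a tagged allele, imaging entire neurons, because your sections could miss axonal protein. Until then, report that no lateral line defect was detected with this allele.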